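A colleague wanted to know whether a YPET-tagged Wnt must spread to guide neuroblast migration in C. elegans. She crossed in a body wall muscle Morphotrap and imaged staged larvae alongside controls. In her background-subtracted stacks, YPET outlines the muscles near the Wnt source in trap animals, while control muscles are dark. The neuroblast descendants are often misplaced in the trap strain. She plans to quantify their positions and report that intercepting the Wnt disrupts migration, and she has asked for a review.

The essential check is whether this trap collects this ligand, and her images already answer it. Wnt accumulates on muscle near its source only when Morphotrap is present. She should go ahead with the nanobody.

Trouble arises when capture is inferred from the tag alone. The same kind of muscle trap fails to collect visible EGL-17::YPET, so normal migration in that setting says nothing about dispersal. That is the occasion for expressing the ligand's receptor isoform as a replacement sink. Here there is no failed trap to replace, and adding a Wnt receptor to muscle would bring extra strain construction and the possibility of unwanted signalling.

Her routine analysis is appropriate. She should score cells against consistent anatomical landmarks after migration would normally have ended, and compare trap and control larvae of the same stage. If she also wants to state how much less Wnt the targets receive, she should measure it in correctly positioned cells from both groups. Some normal cells would be unsurprising, as trapping need not remove everything. Her interpretation is sound.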